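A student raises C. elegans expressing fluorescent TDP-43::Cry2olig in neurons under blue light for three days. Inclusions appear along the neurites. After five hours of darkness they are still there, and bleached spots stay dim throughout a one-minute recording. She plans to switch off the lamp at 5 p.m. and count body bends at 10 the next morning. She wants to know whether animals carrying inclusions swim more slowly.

The seventeen hours between lamp and assay are what matter here, because her observations cover only five.

**Question 1. What will the neurons probably contain in the morning?**

Expect few neurite inclusions and mostly nuclear fluorescence. These inclusions can show no fluorescence recovery after photobleaching (FRAP) at six hours, yet dissolve at around twelve. Her recording cannot reveal such slow loss: a six-hour half-life removes only about 0.2% per minute. The twelve-hour estimate is qualitative, comes from one low-expression model, and meets mixed results in other labs, so she must check her strain.

**Question 2. How should she measure the lifetime?**

She should image at lights-off and at 1, 6, 12, 16 and 24 hours, using a fresh cohort each time because blue excitation can reactivate Cry2olig. Cry2olig-only worms should run alongside, since even their clusters can take hours to regain mobility after long illumination.

She then counts inclusions in the first 20 micrometers of neurite and calculates the remaining fraction:

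R(t) = [N(t) − D(t)] / [N(0) − D(0)]

N is the mean count in illuminated worms, and D is the mean in unilluminated worms of the same age. When R falls, mainly nuclear signal in intact neurons confirms reversal.

**Question 3. How should she arrange the swimming test?**

Above all, she should shift the three days of light to end on the morning of the test, and score while R is near one. Until she has the curve, she should begin at once and finish within six hours, imaging siblings to verify that inclusions remain.

She needs the same strain kept dark, because the fusion itself impairs movement, and illuminated Cry2olig-only animals, which can have mild crawling defects. Her original schedule would test recovery, and slow swimming then could reflect damage done earlier.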